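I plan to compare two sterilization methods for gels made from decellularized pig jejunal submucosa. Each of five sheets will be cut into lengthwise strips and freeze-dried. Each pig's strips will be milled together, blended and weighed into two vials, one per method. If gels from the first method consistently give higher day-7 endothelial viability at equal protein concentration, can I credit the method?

Whenever a specimen is subdivided, I check whether the groups inherit different parts of it, since any existing contrast would then turn up as a treatment effect. Lengthwise strips of this tissue are a known example. One may be smooth and its neighbour wrinkled, and endothelium survives so much better on smooth tissue that the weaker treatment can come out ahead.

For that to happen, the regions must reach the treatments in unequal proportions. You blend the strips before filling the vials, so both methods receive the same mixture. A consistent advantage can therefore be credited to the sterilization method for these gels. Prepare the powder as planned, and report the mean paired difference across the five pigs with its confidence interval.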